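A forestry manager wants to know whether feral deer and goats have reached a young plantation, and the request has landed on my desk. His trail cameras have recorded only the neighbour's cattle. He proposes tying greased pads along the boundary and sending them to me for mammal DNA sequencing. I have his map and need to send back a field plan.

A deer turns up in these data when a few shed particles land on a pad, release their DNA during lysis, and amplify. A scarce animal supplies very little, so I can't afford losses after capture.

That makes me wary of his grease. Paraffin-coated gauze tends to return about half the vertebrate taxa obtainable from plain cotton with DNeasy Blood & Tissue. Sticky plate film would leave me chasing extra bands that inhibitor removal doesn't cure. I'll post him dry sterile cotton and reserve that particular kit, since cotton extracted another way may do no better than paraffin.

He should suspend twenty 7.5 cm pieces on decontaminated rings, collect them two days later and keep them at −20°C. I'll digest each uncut for an hour, omit beads, and use human-blocked mammal primers alongside general vertebrate ones.

Finding cattle won't reassure me, because weak protocols manage that too. Nor will a blank result prove that deer are absent. I have little to go on for plantations, so I'll also put pads near a known deer herd to check sensitivity.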